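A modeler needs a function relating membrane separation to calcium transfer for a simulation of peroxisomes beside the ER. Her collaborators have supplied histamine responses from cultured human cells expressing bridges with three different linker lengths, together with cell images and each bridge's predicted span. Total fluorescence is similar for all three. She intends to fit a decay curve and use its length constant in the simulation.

Each recorded rise comes from calcium delivered through native contacts, engineered contacts and the surrounding cytosol. As bookkeeping, write R = f(N, T, P, G, E, C), for native tethering, bridge signal on peroxisomes, peroxisome position, gap, contact extent and cytosolic response.

The fit requires that only G vary. However, a linker can also change T and P, and total fluorescence fixes neither. Measure bridge signal on peroxisomes and their distance from the nucleus, then compare cells where the constructs overlap.

Next, a large N can make unequal bridges look alike. Reduce it by crossing every bridge and a non-bridging control with ACBD5 and control siRNA, confirming depletion by immunoblot. For bridges A and B, estimate across independent transfections:

I = (R_A − R_B)depleted − (R_A − R_B)intact.

An I distinguishable from zero means their difference depends on ACBD5.

Finally, fit against G only if electron microscopy shows different gaps with T, P, E and C comparable. Otherwise, give the simulation construct-specific responses. Experimental support is narrow and the matching is unvalidated, so check both in a pilot.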